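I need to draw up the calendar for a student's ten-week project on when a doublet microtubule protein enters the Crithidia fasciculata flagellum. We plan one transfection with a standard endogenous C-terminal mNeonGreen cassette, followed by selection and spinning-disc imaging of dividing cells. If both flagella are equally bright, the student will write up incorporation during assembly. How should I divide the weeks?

This calendar assumes that making the protein visible leaves its timing alone. Yet a label can displace regulatory sequences or obstruct contacts that keep a component waiting, and the resulting pictures look entirely normal.

Here the cassette replaces the 3′ untranslated region (UTR), an important control point in trypanosomatids. The student could report a late protein as early, with no time left to check. In Trypanosoma brucei, C-terminal fusions can stay axonemal yet lose their bias towards the old flagellum, for reasons still untested. I can only suspect the same of Crithidia.

Weeks one to four will therefore go on making two lines side by side, the second with N-terminal mNeonGreen and its own 3′ UTR. Weeks five to seven are for comparing new-to-old intensity per unit length in each. The remainder covers writing and, if they disagree, arranging a tag-free check. Without agreement or that check, the report can say that the fusion enters growing axonemes, but must leave native timing open.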